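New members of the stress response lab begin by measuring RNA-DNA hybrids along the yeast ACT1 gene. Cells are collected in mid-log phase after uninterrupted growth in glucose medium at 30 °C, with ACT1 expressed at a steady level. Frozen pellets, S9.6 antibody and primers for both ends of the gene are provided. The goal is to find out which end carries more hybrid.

Use ordinary DRIP. Crosslinked RNase H1 immunoprecipitation is called for when a gene has been induced within minutes, since its hybrids may not withstand extraction. ACT1 is constitutively transcribed in these cultures, so the standard assay is appropriate.

1. Extract genomic DNA gently, because heat and rough handling can disrupt hybrids.
2. Digest with restriction enzymes that cut between the two amplicons but within neither, so that the ends are recovered independently.
3. Treat half of the digest with RNase H and mock-treat the rest. The enzyme destroys the RNA strand of hybrids and thus provides a specificity control.
4. Keep an input aliquot from each half to account for differences in starting material.
5. Incubate with S9.6, collect on protein A or G beads and wash away unbound fragments.
6. Purify the bound DNA and amplify both ends plus an intergenic site, which sets the background.
7. Compare percent input between the ends across independent cultures, counting only enrichment that RNase H removes.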